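Dear student,

Glance at a trawler's tracking record and you may see one long voyage where there were two. Software often recognises a port call only from a position inside the harbour, and transmitters can fall silent there. Landing receipts help to recover the missing visits. Whenever we insist on a usual signature, we lose the real cases without it, which brings me to your project.

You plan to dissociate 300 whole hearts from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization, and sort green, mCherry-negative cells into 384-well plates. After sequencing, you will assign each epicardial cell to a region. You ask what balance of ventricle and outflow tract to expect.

Your usual signature is green without red, and your silent boats are the ventricular epicardial cells that, for reasons still unknown, show a little mCherry. Expect fewer ventricular cells than the anatomy warrants, and probably a surplus from the outflow tract. The size isn't established, but hypothetically, losing half the ventricular cells would turn a 30% outflow tract share into 46%.

Let intact hearts be your landing receipts. Image them at 96 hours, looking for dim mCherry in individual confocal planes, and tally single and double positives by region. If the double positives are epicardial, sort them too, recording each well's red intensity. Compare their frequency with your images, and use sarcomeric transcripts to flag true doublets before calculating regional shares.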